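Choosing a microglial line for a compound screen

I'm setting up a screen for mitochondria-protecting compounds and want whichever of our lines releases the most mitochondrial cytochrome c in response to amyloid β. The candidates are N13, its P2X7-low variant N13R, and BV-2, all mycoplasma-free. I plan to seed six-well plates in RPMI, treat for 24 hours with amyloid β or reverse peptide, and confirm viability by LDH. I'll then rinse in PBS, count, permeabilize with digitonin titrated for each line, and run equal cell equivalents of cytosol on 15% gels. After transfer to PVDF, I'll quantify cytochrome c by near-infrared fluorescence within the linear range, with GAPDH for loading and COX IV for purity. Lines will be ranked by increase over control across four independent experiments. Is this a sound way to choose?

Your ranking depends on whether cytochrome c found in the cytosol at 24 hours fairly represents what left the mitochondria in each line. Several possible distortions are already handled. Titrating digitonin separately allows for differences in membrane composition, equal cell equivalents allow for differences in growth, and linear fluorescence supports quantitative comparison. Low P2X7 in N13R may reduce its response, but that would be a real biological difference relevant to your choice.

COX IV is an inner membrane protein, so a clean cytosolic fraction does not exclude digitonin damage to the outer membrane. However, that leakage should also appear in the reverse peptide samples, and your titration makes it less likely. I would not redesign the extraction on that basis.

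The less visible step is discarding the medium and rinsing. Cytochrome c need not remain in the cytosol after release, because it can be degraded or leave the cell, and microglia can export mitochondrial material in vesicles. P2X7 promotes vesicle shedding, so your lines may differ in precisely this respect. Rinsing also removes loosely attached cells, which may include the strongest responders, particularly in BV-2 cultures. A line that releases plenty but retains little could therefore rank below one that releases less and keeps it.

Low LDH would argue against extensive lysis, but would not exclude export from living cells or detachment of cells with intact membranes. GAPDH and COX IV would also look normal, because they describe only the material you kept. Over a full day, these losses could plausibly reorder lines with similar responses.

I would keep the design with one precaution, which is to account for cytochrome c outside the cytosolic fraction in the first experiment. Return floating cells to the harvest, blot the digitonin pellet, and assay the cleared medium with detergent present by ELISA. If losses are small or similar across lines, use your planned ranking, and otherwise include them. I am moderately confident the risk warrants that check, although a reversal is far from certain.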